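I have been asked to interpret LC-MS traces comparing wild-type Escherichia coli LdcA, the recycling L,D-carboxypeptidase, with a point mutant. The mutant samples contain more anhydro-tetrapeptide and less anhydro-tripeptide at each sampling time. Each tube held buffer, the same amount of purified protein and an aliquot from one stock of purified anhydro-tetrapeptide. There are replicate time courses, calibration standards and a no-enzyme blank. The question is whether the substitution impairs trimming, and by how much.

This shift would be ambiguous in a cell extract. There the fragments come from each strain's own wall, and losing a periplasmic L,D-transpeptidase can reduce the tripeptide supply while cytoplasmic trimming carries on normally. Here, however, every tube started with the same purified substrate, and no wall is feeding the pool. I can read the two peaks directly as substrate and product.

I will convert peak areas to concentrations with the standards and subtract any tripeptide found in the blank. As a routine check, the tetrapeptide consumed should match the tripeptide formed. Then I will fit product concentration against time over the early, linear part of each reaction and divide the slope by the enzyme concentration. Dividing the mutant rate by the wild-type rate gives the fraction of activity retained, and the replicates give its uncertainty.

Provided the difference exceeds that uncertainty, I will report that the substitution reduces carboxypeptidase activity at this substrate concentration. The data already in hand are enough to answer the question.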